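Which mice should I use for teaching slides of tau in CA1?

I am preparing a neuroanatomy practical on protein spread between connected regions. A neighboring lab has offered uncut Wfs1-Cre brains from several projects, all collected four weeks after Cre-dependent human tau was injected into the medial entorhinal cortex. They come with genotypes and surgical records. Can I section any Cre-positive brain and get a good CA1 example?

Read the surgical records first, because genotype alone does not determine where the tau goes. Among brains injected at AP −4.85 and ML +3.45 mm, choose those at DV −3.3 mm, where spread favors CA1 and largely spares the dentate gyrus. Brains injected at DV −3.7 mm are likely to show your class dentate tau and fainter CA1 staining, even with Cre working properly. No sharp boundary is established, so verify each injection's center and ventral reach in the sections, and inspect both subfields before labeling the slides.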